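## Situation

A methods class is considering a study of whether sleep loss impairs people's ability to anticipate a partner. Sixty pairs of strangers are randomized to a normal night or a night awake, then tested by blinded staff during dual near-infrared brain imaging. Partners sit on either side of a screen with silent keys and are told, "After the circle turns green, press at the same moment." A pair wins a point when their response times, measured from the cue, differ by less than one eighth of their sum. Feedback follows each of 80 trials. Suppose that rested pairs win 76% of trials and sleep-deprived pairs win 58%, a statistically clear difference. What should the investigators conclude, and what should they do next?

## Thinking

A point is recorded whenever two response times are sufficiently similar. Rearranging the rule, the slower must be less than nine sevenths of the faster, so a press at 280 ms wins alongside one at 350 ms. Nothing in this requires anticipating anyone. Two people reacting independently to the same green circle will often win, provided their speeds are similar and steady, although results differ between labs on whether simply reacting is enough.

Randomization and blinded staff make group selection and tester bias poor explanations for the gap. The screen and silent keys largely exclude following a partner's movements. General slowing also fails as an explanation, because multiplying both times by the same factor leaves the score unchanged, and adding a common delay makes winning easier.

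Variability survives. Sleep loss is well known to make reaction times erratic and produce attentional lapses. For independent partners with equal typical speeds and roughly lognormal times, a trial-to-trial spread of about 15% yields approximately 76% wins, while a spread of about 22% yields 58%. The whole result could therefore arise from a plausible loss of individual consistency. Feedback does allow partners to adapt to each other, but the win rate cannot show that they did. Synchrony between the brain recordings would not settle this, since both brains receive the same cues and prepare similar movements.

The existing response times can separate these accounts. Someone from another pair in the same sleep condition shares the task and the fatigue, but cannot have adapted to this participant. Scoring such artificial pairs at matching trial numbers estimates success without interaction. If they also win about 76% and 58%, the gap needs no interpersonal explanation. If real pairs beat that baseline, and by more when rested, impaired mutual adjustment gains support, although that is still broader than anticipation.

The investigators can confidently conclude that sleep loss lowers scores in this game, but should not yet claim impaired anticipation, since individual variability is the likelier cause. The next step is the re-pairing analysis, comparing each group's advantage over its own artificial baseline before collecting any new data.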